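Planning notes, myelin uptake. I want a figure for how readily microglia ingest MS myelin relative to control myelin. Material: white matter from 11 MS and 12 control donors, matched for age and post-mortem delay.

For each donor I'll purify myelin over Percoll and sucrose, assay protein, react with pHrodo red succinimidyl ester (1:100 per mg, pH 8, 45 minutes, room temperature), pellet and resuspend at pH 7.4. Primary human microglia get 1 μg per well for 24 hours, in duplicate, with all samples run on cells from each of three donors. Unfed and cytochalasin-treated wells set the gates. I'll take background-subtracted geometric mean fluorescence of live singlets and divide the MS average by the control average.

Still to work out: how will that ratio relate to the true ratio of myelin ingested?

I'm using fluorescence as a stand-in for mass, so I need a microgram of either myelin to be about equally bright once acidified. Succinimidyl ester labelling was developed for soluble proteins, and relies on accessible amines, a consistent dye-to-amine ratio and removal of unreacted dye. Myelin is mostly lipid and comes as membrane fragments, but it offers plenty of amines on lysines, ethanolamine phospholipids and phosphatidylserine, and it pellets away from free dye. Inner layers may label less well, but that applies to both groups.

Could MS myelin systematically take up a different amount of dye? To create an apparent 1.5-fold effect, it would have to be 50% brighter per microgram. Citrullination changes arginines, which this dye doesn't target, and oxidative adducts should occupy only a small share of the amines. The gradients also select material of similar density, limiting differences in lipid-to-protein ratio. Separate reactions will scatter, but a rough 20% variation between preparations gives only about 8% uncertainty in a ratio of 11 donors to 12, with no preferred direction. Reading an aliquot of each at pH 4.5 to 5 would let me correct even that.

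I also wonder about the 24-hour endpoint, since pHrodo reports material currently in acidic compartments. If the cells cleared nearly all the myelin or filled to capacity, both groups would converge. That would chiefly hide a difference in initial speed, however, because the amounts ingested would really have converged too. Distorting the amount ratio would take substantially different acidification or dye retention, which I have little reason to expect from the same microglia handling such similar cargo.

I therefore expect the fluorescence ratio to approximate the true ratio of myelin ingested, with labelling contributing roughly 10% uncertainty and no large systematic bias. I'll calculate it within each microglial donor, combine the three, and report it as relative uptake by a typical cell over 24 hours at equal myelin protein input.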